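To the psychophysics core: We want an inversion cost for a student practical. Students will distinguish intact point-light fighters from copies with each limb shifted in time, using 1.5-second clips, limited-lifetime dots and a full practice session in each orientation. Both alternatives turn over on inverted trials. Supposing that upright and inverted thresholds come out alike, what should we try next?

Reply: Inexperience is the usual suspect, but your students will have practised both orientations. Look instead at how much the wrong alternative retains of the right one. When a manipulation damages something that both possess, telling them apart may get no harder.

Your shifted limbs each still move naturally, so both displays probably look human, and both lose that look upside down. With these fights, whole-limb shifts give about equal thresholds, and the class could wrongly decide that orientation doesn't matter.

Try desynchronizing the joints within each limb. Show three limbs of three joints, without the head, in all figures. For clip duration S and scrambling strength k, draw three offsets between −kS/2 and +kS/2. Give those same three to every limb's joints, in a fresh random order each time. Run a staircase on k for each orientation, and expect the 75 percent threshold to roughly double with inversion.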